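In phage-resistant *Erwinia amylovora* CFBP1430 lacking the sugar-metabolism gene *pgm*, adding 0.2% (wt/vol) arabinose to LB plates restores infection by phages Bue1, L1 and S2, with no copy of the gene present. How it does this is unknown. Arabinose is also the inducer for pBAD plasmids, which are used to complement a mutant by putting its missing gene back. Simply comparing induced with uninduced cells can therefore credit the gene for a rescue that the inducer produces alone. Wild-type controls cannot reveal this, because they are sensitive either way.

The check is to give the same inducer to the mutant without the gene. This exposes the problem but does not remove it.

1. Prepare lawns of the mutant carrying empty vector, the complemented mutant and the wild type. Plate each with and without inducer, keeping the stock, dose and medium the same.
2. Spot dilutions of every phage you plan to score, since phages respond differently.
3. If the empty-vector mutant stays resistant with inducer while the complemented strain becomes sensitive, credit the gene. Rescue without inducer also counts, provided the empty vector gives none.
4. If the inducer alone rescues, count plaques on both induced mutant strains. Credit the gene only with any gain in titer over the empty vector. If there is none, this comparison is uninformative, and the first thing to try is a native promoter or a non-sugar inducer.

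Use your actual readout for this control. Arabinose does not restore this mutant's secretion of the polysaccharide amylovoran in liquid MM2 medium, so that assay gives no warning of what happens on LB plates.

Test any other added sugar on the plain mutant too. In the *pgm* mutant, 0.2% galactose restores infection even by phages S6 and Y2, which arabinose does not. Glucose, fructose and sucrose give no rescue, and they block infection of this mutant by phage M7.

The usual comparison is sound where the inducer alone is known not to rescue. In this strain, that includes arabinose-induced *pgm* complementation scored with S6 or Y2 on LB, or by amylovoran in MM2. It also includes deletions of *hldE* or *Eamy_RS26425*, scored with the phages named here or by amylovoran. A native or constitutive promoter needs no inducer control when all strains share one medium.

Whether the effect extends to other species, related genes such as *galU* or *galE*, or inducers such as rhamnose or xylose isn't established. In those cases, run the mutant with inducer alone before crediting the gene.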